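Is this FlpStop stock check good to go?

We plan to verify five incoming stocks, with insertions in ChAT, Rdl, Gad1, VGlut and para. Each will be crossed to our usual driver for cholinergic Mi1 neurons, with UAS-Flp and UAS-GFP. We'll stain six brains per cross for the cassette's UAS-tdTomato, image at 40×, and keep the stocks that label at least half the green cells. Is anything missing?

Best answer. You're discarding candidates on one absent response, and that response requires more than a functional candidate. Whenever that's so, some good ones get rejected. Biochemists meet this with enzymes that activate amino acids: a standard isotope test needs the reaction to reverse, and can miss a working enzyme, probably because it hardly goes backwards.

Your test needs an intact cassette, but apparently also a host gene that the cell hasn't silenced. Mi1 uses neither GABA nor glutamate as its transmitter, so you would throw out Gad1 and VGlut even if both were perfect.

Those two alleles give no red Mi1 cells despite GAL4 and Flp, while ChAT and Rdl label most. Rdl encodes a receptor, which a cholinergic cell can express. Write down a prediction for each locus from Mi1 expression data, and get nSyb-GAL4 with UAS-Flp now. Cross every allele predicted or found to be dark to it, expecting a distinctive pattern for each locus. Keep ChAT as the control for your Mi1 driver. Suspect a stock or cross only when the broad driver also gives nothing.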